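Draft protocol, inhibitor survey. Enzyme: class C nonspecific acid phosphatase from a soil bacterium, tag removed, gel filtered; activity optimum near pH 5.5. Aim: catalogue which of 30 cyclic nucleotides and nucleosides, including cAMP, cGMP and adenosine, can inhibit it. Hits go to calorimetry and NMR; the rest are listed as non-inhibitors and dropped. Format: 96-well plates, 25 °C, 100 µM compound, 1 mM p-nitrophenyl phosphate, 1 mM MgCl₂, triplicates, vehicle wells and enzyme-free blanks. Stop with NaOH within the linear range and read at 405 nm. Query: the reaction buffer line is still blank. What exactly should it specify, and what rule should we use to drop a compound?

The obvious entry is acetate at pH 5.5, dropping anything that fails to inhibit there. That gives the best signal, but the aim is to catalogue what can inhibit, and rejection is permanent. Could a real ligand look inactive at the activity optimum?

The optimum describes turnover, and binding need not follow it. Class C enzymes hold the nucleoside base between aromatic residues, beside a magnesium site rich in aspartates. Protonation there can change ligand affinity, and also which catalytic intermediate accumulates for an inhibitor to bind. These compounds mostly keep their charge between pH 5.5 and 7.5, but the enzyme may not. At only 100 µM, a tenfold affinity shift could turn 50% inhibition into 9%. I cannot predict that shift, but nothing here excludes it, and a second condition costs only a few plates.

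Substrate competition could also hide binding, since 1 mM p-nitrophenyl phosphate may be well above Km, which itself can vary with pH. Optical interference worries me little because these compounds barely absorb at 405 nm, and blanks cover spontaneous hydrolysis. The NaOH stop equalizes product color across buffers. Phosphate and citrate are poor choices, since one inhibits and the other chelates magnesium.

I would specify two parallel conditions in one buffer mixture: 50 mM MES plus 50 mM HEPES with 1 mM MgCl₂, adjusted to pH 5.5 and pH 7.5 at 25 °C and matched for ionic strength with NaCl. Each gets its own controls and enough enzyme or time for a linear signal, using pH 7.0 if 7.5 is too slow. I would also measure Km in each and keep substrate at or below it.

I would drop a compound only when its confidence interval excludes 20% inhibition at both pH values, recording it as inactive at 100 µM under those conditions. Hits should go to calorimetry and NMR at the pH where they inhibited.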